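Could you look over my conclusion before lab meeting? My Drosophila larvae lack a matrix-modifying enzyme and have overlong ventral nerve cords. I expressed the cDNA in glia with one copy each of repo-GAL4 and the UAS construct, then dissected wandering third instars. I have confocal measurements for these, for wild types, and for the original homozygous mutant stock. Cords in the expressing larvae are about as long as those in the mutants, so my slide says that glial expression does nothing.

For now, say only that normal length was not restored. Your expressing larvae carry a second mutation, because repo-GAL4 is a lethal insertion in repo, which controls glial differentiation. One copy can lengthen an already elongated cord by nearly half, so getting back to the original mutant length could represent considerable rescue. The evidence for that enhancement is thin, so test it in your stocks.

1. Most importantly, breed homozygous mutants with one repo-GAL4 copy and no UAS-cDNA (D).
2. Raise them alongside fresh rescue larvae (R), wild types (W), and plain mutants (M). Give D and R the same driver chromosome and imaging reporter. Avoid Tubby larvae, whose short bodies reduce cord elongation.
3. Judge rescue from the difference in means, D − R, and its confidence interval. The fraction rescued is (D − R)/(D − W), and D − M gives the driver's effect.
4. If rescue appears, check UAS-only mutants for leak and try an independent driver. Remember that gcm-GAL4 also expresses in hemocytes.

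Partial rescue may include correction of the driver's enhancement, so it would not alone show repair of the original defect.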